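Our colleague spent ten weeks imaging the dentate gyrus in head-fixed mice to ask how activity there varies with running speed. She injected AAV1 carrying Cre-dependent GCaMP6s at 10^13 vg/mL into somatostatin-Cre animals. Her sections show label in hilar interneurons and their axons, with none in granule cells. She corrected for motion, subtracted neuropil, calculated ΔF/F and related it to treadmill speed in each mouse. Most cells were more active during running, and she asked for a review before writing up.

A hasty review would wrongly reject these data on seeing GCaMP6s, a high titer and weeks of dentate expression together. That combination is a concern when the indicator fills granule cells, which gate excitation into the hippocampus. Strong expression of a slow indicator there can bring on generalized seizures, mostly six to eight weeks after injection, and calls for GCaMP6f at the lowest useful dose.

Here the Cre line directs expression to interneurons, and the sections confirm that granule cells are unlabeled. The cause is therefore missing. Expression confined to dentate interneurons is not known to produce these seizures, although the evidence on the subject is modest. She has no reason on this account to change sensors, repeat the cohort or add an EEG pilot.

Her analysis should go ahead as usual. She should allow for the slow decay of GCaMP6s when relating fluorescence to speed, test the relationship against time-shifted traces, and treat the mouse as the unit of replication. If it holds, she can report that these interneurons are more active during running.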